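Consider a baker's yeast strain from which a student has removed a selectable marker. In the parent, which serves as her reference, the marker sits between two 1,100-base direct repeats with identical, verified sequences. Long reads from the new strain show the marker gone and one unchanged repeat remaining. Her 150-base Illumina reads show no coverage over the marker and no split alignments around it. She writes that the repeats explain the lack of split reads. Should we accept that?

Ask when such a claim gets people into trouble. It happens when they infer the sequence of a junction from the absence of reads. Many unsupported deletions, and most unsupported tandem duplications in human data, have junctions that short reads could recognize if they were sequenced correctly. For an unexamined junction, you would have to measure how distinctive it is and how many error-free reads cross it.

But she already knows the sequence. Both repeats were identical for 1,100 bases, and the surviving copy is unchanged. Picture a 150-base read moving along the new chromosome. Entering the repeat, it matches the parent's left copy. Inside, it matches either copy. Leaving, it matches the right copy. It can never touch both unique flanks, so even perfect sequencing at unlimited depth would give no read that benefits from splitting.

So yes, we accept her explanation, with no further junction analysis. She should report the deletion from the spanning long reads, cite the lost marker coverage as confirmation, and carry on using the strain.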